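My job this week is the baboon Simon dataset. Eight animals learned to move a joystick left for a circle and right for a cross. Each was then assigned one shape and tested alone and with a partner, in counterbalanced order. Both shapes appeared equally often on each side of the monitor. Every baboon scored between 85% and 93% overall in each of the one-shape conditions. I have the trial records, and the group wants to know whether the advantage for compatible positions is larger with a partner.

When go and no-go trials are equally frequent, accuracy is (H + 1 − F)/2, where H is the response rate on go trials and F is the rate on no-go trials. An animal that carries over a two-choice habit of always answering therefore scores 50% at both compatibility levels. Its solo effect vanishes automatically, making any joint effect look social. Such animals need to be taught to withhold and then be tested again.

These baboons scored at least 85% alone. By the same formula, H exceeds F by at least 0.70, so they were already withholding selectively during testing. The same holds with the partner. Experience differs across laboratories, which is why each colony's own numbers should be consulted, and ours settle the matter. I can use the sessions as collected and run the standard analysis.

1. I will code each trial as compatible or incompatible, according to whether the shape appeared on the side of its associated response. Both a response to the assigned shape and a wait through the other count as correct.
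2. I will tabulate accuracy by baboon, condition and compatibility, then subtract incompatible from compatible accuracy.
3. I will fit a binomial mixed model to the trial outcomes, with compatibility, condition, their interaction and testing order as fixed effects. Baboon gets a random intercept, plus random slopes if the data support them.
4. I will report the effect in each condition and the interaction, with confidence intervals, and plot all eight animals individually.

An effect in solo sessions would mean that a partner is not required to produce it. A solo estimate near zero would be a real measurement, to be read with its uncertainty. If the effect is confined to joint sessions, I will say so, adding that a matched nonsocial control is needed to distinguish co-representation from using the partner as a spatial landmark.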